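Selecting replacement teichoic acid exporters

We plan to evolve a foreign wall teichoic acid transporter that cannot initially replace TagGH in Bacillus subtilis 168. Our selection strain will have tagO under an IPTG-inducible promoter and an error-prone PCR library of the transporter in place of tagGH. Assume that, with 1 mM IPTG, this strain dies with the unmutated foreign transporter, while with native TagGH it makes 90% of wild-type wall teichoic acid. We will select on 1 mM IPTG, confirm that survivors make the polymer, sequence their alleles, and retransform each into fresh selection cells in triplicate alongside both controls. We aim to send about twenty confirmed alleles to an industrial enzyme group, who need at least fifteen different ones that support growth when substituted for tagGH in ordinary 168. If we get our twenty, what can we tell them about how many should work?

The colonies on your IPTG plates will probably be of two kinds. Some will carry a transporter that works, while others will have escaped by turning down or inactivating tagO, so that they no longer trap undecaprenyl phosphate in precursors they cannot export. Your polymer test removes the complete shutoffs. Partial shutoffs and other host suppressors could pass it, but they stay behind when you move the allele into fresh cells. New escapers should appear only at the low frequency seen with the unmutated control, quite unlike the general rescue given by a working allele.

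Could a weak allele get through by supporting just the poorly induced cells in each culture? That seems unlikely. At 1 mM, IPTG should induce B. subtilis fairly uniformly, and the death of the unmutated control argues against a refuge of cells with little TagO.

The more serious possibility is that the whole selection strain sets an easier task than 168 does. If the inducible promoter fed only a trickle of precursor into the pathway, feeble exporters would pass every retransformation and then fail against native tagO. Your 90% figure excludes a trickle, but how much spare capacity will the selected exporters have? They descend from a protein that could not do the job, and the plates ask only that they keep a cell alive. Many may barely manage it, making far less polymer than the TagGH control. The extra load in ordinary 168 is also unknown, because finished wall content can level off while precursor supply keeps rising. Marginal exporters facing an unmeasured increase could fail as a group, and you can afford to lose only five.

For now, you could tell the recipients that twenty alleles rescue the inducible strain, but that most might not work in theirs. To get a real number, substitute each distinct allele for tagGH in 168 with tagO under its own promoter, alongside the native and unmutated controls. Verify that native tagGH is gone, and accept only alleles that readily give polymer-producing transformants, since rare colonies may carry suppressors. Promise fifteen only when fifteen have passed.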